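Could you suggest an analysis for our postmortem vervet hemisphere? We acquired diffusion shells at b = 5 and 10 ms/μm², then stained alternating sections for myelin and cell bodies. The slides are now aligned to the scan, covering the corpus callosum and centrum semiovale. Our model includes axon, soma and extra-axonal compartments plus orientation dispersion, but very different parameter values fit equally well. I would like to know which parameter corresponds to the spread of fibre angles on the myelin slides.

You can answer this by comparing patterns of signal change, provided you estimate the effect of angular spread with myelin density held constant.

Across a mask like yours, expect less myelin where fibres spread more. A regression on spread alone then includes part of the density effect. Both lower anisotropy, so the verdict rests on a small movement of the spherical mean, which density causes and dispersion does not. You could get a very confident verdict that extra-axonal space is replacing axons.

1. Measure stained area fraction and structure tensor dispersion for both stains in every voxel, and view their correlation matrix.
2. Build Y from the l=0 (mean) and l=2 (anisotropy) invariants of both shells.
3. Put an intercept and all four centred metrics into X, and fit Y = Xβ once. This step matters most. The intercept is your baseline signal.
4. For each metric, calculate Δy = βδ, with δ spanning its 0.1th to 99.9th percentiles. Estimate the covariance C by bootstrapping voxels.
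5. Sample about 20,000 parameter sets from fixed-tissue priors. Perturb one parameter at a time, trading fractions in pairs so they total one. Learn how the derivative's mean μ and covariance Σ depend on baseline signal.
6. Evaluate Δy ~ N(aμ, a²Σ + C) for each candidate, integrate over the size a in both directions, and normalise.
7. Overlay measured and predicted patterns and compute their chi-squared distance. A pure dispersion change leaves both means effectively still. A bad match can score almost 100%, and should be reported as unexplained.
8. Rerun with each metric by itself. A changed winner reveals shared variance.

The approach has had little validation across brains, so that last comparison is your own test of how much adjustment matters. It considers only one parameter or fraction swap at a time, and cannot correct for unmyelinated axons that your stains miss.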